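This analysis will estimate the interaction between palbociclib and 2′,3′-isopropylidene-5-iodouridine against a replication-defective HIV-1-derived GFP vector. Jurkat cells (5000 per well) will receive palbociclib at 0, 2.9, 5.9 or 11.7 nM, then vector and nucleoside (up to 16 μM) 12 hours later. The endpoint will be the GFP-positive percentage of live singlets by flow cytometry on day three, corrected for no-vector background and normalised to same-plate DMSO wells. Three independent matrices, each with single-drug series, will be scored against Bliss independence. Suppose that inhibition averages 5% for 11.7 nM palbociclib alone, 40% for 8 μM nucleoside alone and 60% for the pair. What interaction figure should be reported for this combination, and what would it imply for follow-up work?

Let's put the remaining fractions on the board. Palbociclib leaves 0.95 of control transduction and the nucleoside leaves 0.60. Independence predicts 0.95 × 0.60 = 0.57 remaining, or 43% inhibition, against the observed 60%.

Could G1 arrest create that gap? A dose of 11.7 nM is around palbociclib's half-inhibitory concentration for purified CDK4/6, whereas substantial arrest in sensitive cells generally takes roughly 100 nM or more. The 12-hour pretreatment is also only about half a Jurkat cycle. More directly, palbociclib alone reduces transduction by just 5%, and Bliss already includes that. To explain the pair independently, it would need to inhibit by about 33%. A subtler cell-cycle change that sensitises cells to the nucleoside would be a mechanism of interaction.

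We should also consider saturation, since a cell transduced twice counts only once. Using a rough Poisson correction, we would expect independent drugs to give about 43% inhibition if control wells were 30% positive, 45% if they were 80% positive, and 49% even at 95% positive. The controls would have to be almost completely transduced to produce the whole gap, and we would see that in the raw percentages.

We should report a Bliss excess of +17 percentage points at 11.7 nM palbociclib plus 8 μM nucleoside, with its uncertainty from the three matrices. The pair leaves about 30% less transduction than independence predicts, supporting synergy at this dose pair. That justifies checking whether neighbouring doses agree, measuring the shift in nucleoside potency alongside viable cell counts, and exploring mechanism through cell-cycle profiles and reverse-transcription products. Testing in primary CD4 T cells would then show whether the interaction extends beyond Jurkat cells.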